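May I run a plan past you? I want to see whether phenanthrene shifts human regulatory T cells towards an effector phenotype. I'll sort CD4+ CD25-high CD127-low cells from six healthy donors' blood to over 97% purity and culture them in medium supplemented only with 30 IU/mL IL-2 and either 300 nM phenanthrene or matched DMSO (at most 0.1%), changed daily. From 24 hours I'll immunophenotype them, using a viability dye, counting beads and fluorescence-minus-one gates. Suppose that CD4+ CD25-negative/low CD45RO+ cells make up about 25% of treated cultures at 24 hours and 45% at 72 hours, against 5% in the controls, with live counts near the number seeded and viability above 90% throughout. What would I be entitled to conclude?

The readout is essentially loss of CD25 staining, since many blood regulatory cells already carry CD45RO. Without any change in those cells, the gate would contain mainly sorting contaminants and stay near the control's 5%.

Could those contaminants grow out? Going from under 3% to 25% requires about three doublings in 24 hours, or more than two from 5%. Resting human T cells given only low-dose IL-2 generally need longer than that for their first division. Selective death cannot explain it either, because such enrichment would require losing most of the culture, and live counts remain near the number seeded.

Could the signal merely be hidden? Dying cells can lose CD25, but they are few and gated out. IL-2 exposure is matched, and phenanthrene at 300 nM, followed by washing, is unlikely to disturb the fluorescence.

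The supported conclusion is that phenanthrene causes a substantial fraction of the sorted regulatory cells to lose CD25 and take on an effector-like surface phenotype, roughly 20 percentage points above control at 24 hours and 40 at 72 hours. Claiming functional or stable effector conversion would additionally require FOXP3, cytokine and suppression measurements.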